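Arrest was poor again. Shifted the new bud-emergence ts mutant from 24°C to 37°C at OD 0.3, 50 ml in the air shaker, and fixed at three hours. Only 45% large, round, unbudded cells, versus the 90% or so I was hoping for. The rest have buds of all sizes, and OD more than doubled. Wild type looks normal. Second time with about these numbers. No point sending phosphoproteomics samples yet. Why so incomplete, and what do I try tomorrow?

My best bet is slow warming. A 50 ml culture in an air shaker can take half an hour or more to reach 37°C, letting more cells bud before the protein fails, and those must finish dividing before they can arrest. The OD rise tells me little, since arrested cells keep growing. Small buds at three hours could also mean a leaky or slowly inactivating allele, or, less likely, a mixed or suppressed stock.

Tomorrow I'll split one log-phase culture three ways: the usual air shift, a rapid shift to 37°C, and a rapid shift to 38°C. For the rapid shifts I'll filter, resuspend in prewarmed medium and use shaking water baths, with wild type alongside and a thermometer in a dummy flask. I'll fix hourly for five hours, sonicate briefly and count 200 cells, scoring small buds separately and watching for lysis.

If rapid warming clears the small buds, that's the fix. If only 38°C works, the allele is leaky, and I'll use that for both strains. Today I'll also streak for single colonies and plate a few hundred cells at 24°C and 37°C. A subset growing well at 37°C means restarting from a retested colony.

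If arrest stays incomplete, I'll synchronise with alpha factor (if MATa) or elutriate, then release at 37°C, treating wild type identically. If the mutation is in a PIP2-binding domain, I'll try 35°C before synchronising, since heat raises PIP2 and might partly rescue the protein at 37°C.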